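A zinc-finger protein preparation can have a brightly glowing tag and a band of the right size, yet fail to select any consistent sequence from a DNA library. The reason is unknown, but evidence of production plainly overpredicts performance.

Likewise, two labelled fusion proteins in a nerve terminal still report closeness after their third partner is cut and transmitter release ceases, probably because they form incomplete complexes. Both signals demand less than the function does.

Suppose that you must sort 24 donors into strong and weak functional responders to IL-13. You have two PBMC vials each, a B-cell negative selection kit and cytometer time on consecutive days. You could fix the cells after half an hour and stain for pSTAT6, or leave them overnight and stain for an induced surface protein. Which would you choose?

Set each convenient signal beside the claim it would support.

| System | Signal | Still unproven |
|---|---|---|
| Zinc fingers | Tag and band | Sequence selection |
| Terminals | Protein proximity | Release |
| B cells | pSTAT6 | Target gene induction |

The first option therefore risks labelling weak donors strong. The mechanism is particular to this receptor: donors make varying amounts of a shortened IL-13Rα1, which activates STAT6 phosphorylation but hinders the later response.

Choose the overnight assay, with CD23 as the protein. Culture cells for 24 hours with and without 20 ng/mL IL-13, gate on live CD19-positive cells, and sort donors by the treated minus untreated CD23-positive percentage. Use pSTAT6 from a separate aliquot only to help interpret failures.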